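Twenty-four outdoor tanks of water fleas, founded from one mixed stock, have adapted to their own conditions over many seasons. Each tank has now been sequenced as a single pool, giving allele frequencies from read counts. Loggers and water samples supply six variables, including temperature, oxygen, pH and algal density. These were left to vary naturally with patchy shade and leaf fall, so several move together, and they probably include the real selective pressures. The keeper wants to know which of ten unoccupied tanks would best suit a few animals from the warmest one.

Begin with how the frequencies arise. Selection shifts each SNP roughly linearly with the standardized environments X, shared ancestry adds structure, and drift and read sampling add noise. Thus y = Xb + latent factors + e, which is a latent factor mixed model.

Stack the effects for L SNPs as rows of B. An environmental change d implies frequency changes Bd, whose mean square, dᵀBᵀBd/L, is the geometric genomic offset.

Now consider estimating B, setting the latent factors aside. With n tanks, noise variance σ² and environmental correlation matrix R, joint estimates have error covariance near σ²R⁻¹/n. This adds about σ²dᵀR⁻¹d/n to the offset. For two variables correlated at 0.8, R has eigenvalues 1.8 and 0.2, so a move against their shared trend collects nine times as much error as an equally long move along it. When n is small, this uneven inflation can reorder destinations.

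Single-variable slopes instead estimate Rb. They count shared effects repeatedly, but never invert R. With few populations and the drivers among the variables, that bias can cost less than the noise it avoids. The procedure follows.

1. Standardize X and put the empty tanks on the same scale.
2. Keep every SNP passing quality and frequency filters in Y, and choose K from its principal components.
3. For each variable alone, obtain `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B` from LEA.
4. Join the six vectors as columns of B.
5. Compute dᵀBᵀBd/L for each destination's difference from the source, favoring low values. Squaring Bd creates cross terms, which must stay.

This argument does not guarantee better rankings, and the benefit is unconfirmed outside simulations. Compare the order with those from dᵀd and from a joint fit to the leading environmental principal components, then repeat without each tank. Where they disagree, the order is uncertain.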